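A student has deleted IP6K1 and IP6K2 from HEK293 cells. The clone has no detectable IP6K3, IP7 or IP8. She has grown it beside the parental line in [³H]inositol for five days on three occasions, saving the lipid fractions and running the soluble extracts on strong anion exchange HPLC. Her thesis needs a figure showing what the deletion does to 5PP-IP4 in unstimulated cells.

A scintillation counter records tritium regardless of which molecule carries it. The parental signal at the 5PP-IP4 position is therefore W = S + U, where S is the IP6K product and U is unidentified co-eluting material. Her clone cannot make S, so its signal is K = U, provided U is unchanged. Subtraction gives S/W = 1 − K/W.

Now suppose the window also captures the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, which grows by D in the knockout. The apparent loss becomes S − D, and a large effect can nearly vanish.

She should therefore position both peaks with standards, integrate each alone, and divide by lipid counts. She then calculates 1 − K/W within each experiment and plots the three values.

S can make up most of W without stimulation, so a much smaller but persistent peak is compatible with complete deletion. Calling that remainder 5PP-IP4 would be unjustified. If U also grows, her estimate is too low. The generality of this pattern is uncertain, so the size must come from her own traces.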